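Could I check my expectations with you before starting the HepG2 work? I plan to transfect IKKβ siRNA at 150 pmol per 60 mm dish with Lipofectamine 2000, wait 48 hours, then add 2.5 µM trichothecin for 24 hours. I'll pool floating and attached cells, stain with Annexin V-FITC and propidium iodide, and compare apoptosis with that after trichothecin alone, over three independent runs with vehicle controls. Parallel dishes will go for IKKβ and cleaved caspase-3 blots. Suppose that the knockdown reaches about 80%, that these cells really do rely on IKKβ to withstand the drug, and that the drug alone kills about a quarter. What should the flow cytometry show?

If this experiment misled you despite good blots and clean vehicle controls, I would look first at the transfection. Your comparison with trichothecin alone changes IKKβ, lipid exposure and duplex RNA exposure together. Transfection stress or off-target silencing could sensitize cells without killing them, so the vehicle dishes would look healthy and the IKKβ blot would still look convincing. However, 150 pmol in about 5 mL is an ordinary dose of roughly 30 nM, and the cells have 48 hours before drug addition. I would expect a few extra percentage points of death from delivery, which matters only if the real effect is small. A non-targeting siRNA with and without drug measures this, and a second IKKβ sequence addresses off-target effects.

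Harvesting is the other candidate. HepG2 cells clump, and forceful dissociation can damage membranes, particularly in cells already weakened by a drug. To explain your result, though, that damage would have to strongly favour the knockdown dishes, and it would not produce more cleaved caspase-3 in parallel dishes lysed directly. With gentle detachment, calcium restored for staining and the floating cells retained, it is unlikely to change the answer.

On your assumptions, the flow cytometry should show more apoptosis with IKKβ knockdown plus trichothecin than with the drug alone. As a rough estimate, total Annexin V-positive cells might rise from about 25% to 35–50%, although the size cannot be calculated from an 80% knockdown. Expect gains in both the Annexin V-positive, PI-negative population and the double-positive population, accompanied by stronger cleaved caspase-3. Knockdown with vehicle should sit at or modestly above baseline. You can call it sensitization if the drug adds more death over that baseline than it does in control-transfected cells.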